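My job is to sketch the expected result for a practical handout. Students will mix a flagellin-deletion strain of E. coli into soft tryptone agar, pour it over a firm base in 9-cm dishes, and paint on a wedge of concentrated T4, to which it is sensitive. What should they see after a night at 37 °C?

An empty patch beside a hungry population makes me wonder whether its outline will last, since unused resources can draw neighbours in. On swim plates, attractant left in a lysis sector steers the adjoining fronts inward. They can eventually merge, leaving just a narrow moving infection, at distances that a small dish never reveals.

That requires cells able to swim up a gradient. Without flagellin these have no flagellar filaments, so leftover attractant cannot steer them anywhere.

The ordinary dishes and overnight reading will do. I will draw a cloudy lawn with a clear wedge roughly where the phage was painted, and have the students trace its outline the next day.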